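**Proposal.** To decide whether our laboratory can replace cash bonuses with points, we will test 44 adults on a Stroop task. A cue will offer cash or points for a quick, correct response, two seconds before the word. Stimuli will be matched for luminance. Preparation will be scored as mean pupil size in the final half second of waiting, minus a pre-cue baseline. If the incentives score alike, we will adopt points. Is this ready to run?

**Review.** The decision rests on finding no difference, in a quantity that takes time to build up. When a process starts shortly before it is measured, and the measuring system responds slowly, strong and weak versions of it leave much the same reading. Subtracting a reference taken well beforehand can blur them further, by bringing in whatever has drifted since.

Your participants will probably mobilise just before the word, leaving the pupil little time to widen, while the baseline lies on the far side of the response to the cue. Cash could therefore produce considerably more preparation and still tie with points. We would then build the weaker incentive into every future experiment.

Please make dilation rate the primary outcome, since it can reveal a reward effect where mean size shows none. Regress cleaned pupil size on time from roughly −700 to +300 ms around word onset, giving one slope per person and incentive. Those limits rest on thin evidence, so set the start at the final upturn of the trace pooled across incentives, before any comparison. Retain size as a secondary outcome. Adopt points only if the confidence interval for the slope difference excludes a loss that we would care about.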